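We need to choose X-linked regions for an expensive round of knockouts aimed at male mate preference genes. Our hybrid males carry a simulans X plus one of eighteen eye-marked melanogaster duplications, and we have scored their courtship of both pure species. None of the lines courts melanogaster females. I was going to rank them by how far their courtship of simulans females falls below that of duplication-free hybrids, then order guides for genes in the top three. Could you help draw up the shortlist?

That shortlist could send you after genes that merely make males sluggish, while missing those that change preference. Duplication carriers may court half as often as controls, or less, whatever their preference. Your melanogaster zeros cannot separate the possibilities, because one segment is unlikely to override every reason for rejecting those females.

Hold the order and rescreen with F1 hybrid females, which carry the melanogaster pheromone but are less strongly rejected. First establish that duplication-free hybrids court them sometimes while preferring simulans, and that hybrids with a full melanogaster X prefer the F1 females.

Then test roughly 80 males per line with F1 females and another 80 with simulans females, enough for large reversals only. Rank lines by their own F1 courting fraction minus their own simulans fraction. Shortlist positive differences that survive Fisher's exact test with Holm correction and stand apart from the other lines.

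This design has a short track record, so before buying guides, check candidates using pheromone-perfumed versus solvent-treated simulans females. Record the remaining regions as unresolved, since duplications cannot reveal recessive melanogaster alleles.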